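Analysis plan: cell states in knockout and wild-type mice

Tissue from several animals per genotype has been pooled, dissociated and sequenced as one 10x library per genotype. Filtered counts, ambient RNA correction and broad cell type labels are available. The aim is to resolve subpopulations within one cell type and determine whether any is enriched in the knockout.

Feature selection will begin on the complete dataset, because a library-wide shift cannot be recognized from one cell type alone. Within each broad type, we will calculate fold changes between libraries and shortlist genes that differ more than twofold, in a consistent direction, in all types. Scattered genes with no shared function will be treated as probable artifacts. Coordinated biological responses will be retained.

The exclusion list will contain these probable artifacts, the customary mitochondrial, ribosomal, sex and dissociation genes, and Cmss1, Cdk8, Gm42418 and Malat1, with symbols verified. Cmss1 and Cdk8 are named explicitly because they escape customary filters and can remain elevated across a library after ambient correction, dividing cells in a way that mimics genotype.

After subsetting, we will rank 3,000 variable genes, subtract the list and use the top 2,000 remaining for PCA. All counts will be preserved. Since the named genes rest on observation and do not affect every dataset, we will compare loadings, markers and library composition against an unfiltered run. Genotype effects will remain provisional until libraries are replicated.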